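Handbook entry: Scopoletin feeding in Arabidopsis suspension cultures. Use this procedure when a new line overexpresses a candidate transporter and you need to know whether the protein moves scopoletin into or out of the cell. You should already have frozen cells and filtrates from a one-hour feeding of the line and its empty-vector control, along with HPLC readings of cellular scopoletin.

1. Quantify scopoletin and its glycosides in cells and filtrate, because rapid glycosylation can hide most of the dose. An exporter can raise free cellular scopoletin while draining that larger store, and so resemble an importer.
2. Add all forms, in moles per flask, for cells (C) and filtrate (M), so that conversion cannot pass for movement.
3. Check C + M against the dose, since unequal losses imitate transport.
4. Compare C/(C + M) with the control. Lower retention with more outside supports net export, and the opposite supports import.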